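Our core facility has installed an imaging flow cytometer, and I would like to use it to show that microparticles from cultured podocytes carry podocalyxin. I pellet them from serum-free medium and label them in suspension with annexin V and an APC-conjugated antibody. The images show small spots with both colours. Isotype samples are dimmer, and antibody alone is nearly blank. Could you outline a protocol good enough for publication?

A two-colour spot places antibody on a particle, but cannot tell you what holds it there. Antibodies can adhere to microparticles without their target, often more than an isotype does, and antibody alone cannot expose this. Build the experiment around particles that lack podocalyxin.

First, select two or more cell types and verify that they are podocalyxin-negative. Make replicate harvests with the same serum-free conditions, spins and storage as your podocytes. Add a positive control, such as platelet microparticles stained for CD41.

Second, label equal quantities of podocyte and negative particles from one filtered, titrated antibody mix. Any wash must be identical and should also be applied to antibody alone, because pelleting may retain aggregates.

Third, acquire everything with fixed settings and image masks. Measure APC intensity separately for events with and without annexin V. Treat an aliquot with 0.05% Triton to separate vesicles from protein complexes, remembering that this says nothing about specificity.

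Fourth, if you cross-check on latex beads, expose blocked, particle-free beads to each antibody, as experience with blocking varies. Should they remain bright, try labelling and washing the particles before attaching them. The negative particles belong in either version.

Fifth, take podocyte particle intensity minus negative particle intensity as your estimate of specific signal. Report podocalyxin only if that estimate is consistently larger than the variation between negative harvests. If the two look alike, report no detectable specific staining, however convincing the pictures are. Vesicles below your detection limit could still carry it.

Finally, confirm the finding by immunogold electron microscopy, since your paper depends on it.

The evidence for this background on microparticles comes from one laboratory, so measure its size with your own antibody and instrument. The plan also relies on knowing which cells made the particles, and will not carry over directly to urine.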